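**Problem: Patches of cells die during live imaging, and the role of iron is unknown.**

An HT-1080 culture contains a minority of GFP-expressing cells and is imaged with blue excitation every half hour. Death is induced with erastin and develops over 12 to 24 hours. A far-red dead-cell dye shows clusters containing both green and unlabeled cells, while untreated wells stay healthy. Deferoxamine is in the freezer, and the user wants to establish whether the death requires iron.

**Diagnosis.** Chelator choice becomes a concern when ferroptosis is set off abruptly, as with light-driven GPX4 degradation. Deferoxamine (DFO) penetrates membranes poorly and can then protect neighbors without saving the triggered cells, despite hours of pretreatment. Such experiments call for a permeable chelator, such as 100 µM 2,2′-bipyridyl.

Here the light serves only for imaging. Erastin induces ferroptosis gradually, and DFO commonly blocks this kind of death. Proceed with the standard DFO rescue.

**Solution.**

1. Seed replicate wells at equal density, because crowding changes sensitivity to ferroptosis.
2. Prepare four conditions: vehicle, erastin, erastin with 100 µM DFO, and DFO alone. Match the solvent across them.
3. Add DFO together with erastin and leave it in for the whole recording.
4. Include a fifth condition with erastin and 3–5 µM ferrostatin-1 from the start, to check that death involves lipid peroxidation.
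5. Count the starting cells, then image every well with identical settings for 24 hours.
6. Plot the percentage of dead cells against time, and compare areas under the curves across independent repeats.

**Interpretation.** Protection by both DFO and ferrostatin-1 supports iron-dependent ferroptosis. Examine the DFO-only wells too, since prolonged iron withdrawal can slow growth or harm cells. If they show toxicity, reduce the dose. Use the dye-positive fraction as the readout, because a low final cell count could simply reflect slower division.

Experience with chelators varies between laboratories, so confirm protection in your own cells before adopting this as a routine control. A clear DFO rescue answers the question without a change of chelator.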